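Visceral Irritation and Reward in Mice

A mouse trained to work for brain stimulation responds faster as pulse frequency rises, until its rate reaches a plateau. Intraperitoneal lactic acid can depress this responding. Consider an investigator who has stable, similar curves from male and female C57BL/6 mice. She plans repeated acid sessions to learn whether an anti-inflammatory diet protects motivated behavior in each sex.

Calibrate the acid within each sex first, because similar baselines can conceal unequal sensitivity. Among Fischer 344 rats, females need roughly 1.8% where males need 5.4%, and the male concentration may nearly abolish female responding, with deficits remaining after two weeks. Evidence for that persistence is sparse and results vary between laboratories, so establish mouse values yourself. Starting low, raise the concentration in a few mice per sex until both show similar, partial plateau reductions. Verify return to the original baseline before every retest, and evaluate the diet separately by sex.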